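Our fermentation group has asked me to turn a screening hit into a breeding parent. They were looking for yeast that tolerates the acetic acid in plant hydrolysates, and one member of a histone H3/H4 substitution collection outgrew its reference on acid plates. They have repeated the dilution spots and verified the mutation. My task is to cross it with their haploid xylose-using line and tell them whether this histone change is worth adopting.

They want a benefit that travels with an allele, but so far the benefit belongs to one tube. That stock might have doubled its genome or picked up another mutation, and neither repeat spots nor the histone sequence would show it. In a new host, the advantage could evaporate or even become a growth defect.

I'll settle ploidy before breeding anything. A diploidized stock would mate happily with their line, and I'd get a triploid with mostly dead spores. I can compare DNA content with haploid and diploid standards by flow cytometry. If the instrument is booked, I'll dissect a trial cross to wild type alongside a cross of two trusted haploids. Death unrelated to genotype would make me abandon the stock as a parent.

For a preview, I could introduce the mutant plasmid into a haploid missing both H3-H4 loci and evict its wild-type plasmid. Copy number can shift the phenotype, though, so seeing no tolerance wouldn't close the question.

The recommendation has to rest on a chromosomal remake. My recipient will be a fresh haploid with one working H3-H4 locus and a distinguishable marker replacing the other. After transforming with the marked mutant cassette, I'll select the incoming marker and look for colonies lacking the resident one. PCR across the flanks and sequencing will confirm them. Crosses will then add the second locus deletion and the xylose traits. An unmutated cassette must make the same journey to give me a fair reference.

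I want several independent isolates, each confirmed haploid and frozen before much passaging. All go on plates with and without acetic acid, so I can distinguish tolerance from general vigor. I'll recommend the substitution if the advantage reappears in them and is inherited with the allele.

I have no reliable figure for how often such hits fail, and this one may well hold. If it doesn't, I'll report the disagreement without naming a cause, because background, dosage or acquired mutations could each explain it.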